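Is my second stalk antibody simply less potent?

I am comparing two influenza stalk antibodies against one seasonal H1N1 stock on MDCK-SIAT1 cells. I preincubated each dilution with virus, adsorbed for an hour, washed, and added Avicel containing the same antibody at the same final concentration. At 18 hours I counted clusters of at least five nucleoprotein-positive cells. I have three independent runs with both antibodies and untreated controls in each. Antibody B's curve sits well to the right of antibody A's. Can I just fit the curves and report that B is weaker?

Each spot you count begins when virus enters a cell, and reaches five cells only if the infection spreads. A stalk antibody can reduce the count at either stage, and its effect after entry can be the larger one.

That causes trouble when antibody is washed off with the inoculum and the overlay contains none. Spread then goes unopposed, and the EC50 can rise by something like tenfold. Your overlay contained antibody at the full concentration, however, so both antibodies were available at both stages. Go ahead with the standard analysis.

1. Check that the monolayers were intact and the untreated foci were distinct. About 30 to 60 per well is suitable in a 24-well plate.

2. Average the untreated counts on each plate. Convert every treated count to percent inhibition using 100 × (1 − treated foci / mean untreated foci), keeping your five-cell cutoff throughout.

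3. Fit a sigmoid curve against log concentration for each antibody in each run, and obtain the EC50.

4. Make sure that your doses lie on both sides of 50% inhibition. If B never gets there, report its EC50 as greater than the highest concentration tested.

5. Within each run, subtract log EC50 for A from log EC50 for B. Average the three differences and calculate a t-based confidence interval with two degrees of freedom. Take antilogs to obtain the fold difference and its interval.

6. Report both EC50s and their ratio, along with the virus, cell line, cluster cutoff and the fact that exposure was continuous.

If the interval lies above one, you can say that B is less potent against this virus in this assay. The numbers describe the combined inhibition of entry and spread, and you do not need another timing experiment to support that conclusion.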